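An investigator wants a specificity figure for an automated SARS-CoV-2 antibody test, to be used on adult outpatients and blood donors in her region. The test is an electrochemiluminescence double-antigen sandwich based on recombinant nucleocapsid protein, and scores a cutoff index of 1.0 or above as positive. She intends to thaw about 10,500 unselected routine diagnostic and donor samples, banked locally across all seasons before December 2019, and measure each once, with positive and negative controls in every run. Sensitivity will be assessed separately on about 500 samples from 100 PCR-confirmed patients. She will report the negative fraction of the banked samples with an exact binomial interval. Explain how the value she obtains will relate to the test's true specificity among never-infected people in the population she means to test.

Her value should be a close, essentially unbiased estimate of the true specificity in that population, and the exact binomial interval will fairly describe its uncertainty.

The samples predate the circulation of SARS-CoV-2, so every reactive result can be counted as a false positive. They also come, unselected, from the same region and the same kinds of people she intends to test, so they carry a representative mix of potential interferences. IgG keeps well in frozen storage, and the controls will identify failed runs.

Antibodies to the common-cold coronaviruses might bind the related nucleocapsid, but this would bias her estimate only if such binding were more or less frequent in the bank than in the target population. Nearly all adults have encountered these viruses, and collection across all seasons includes people with recent winter infections. Any false positives they cause are therefore part of the test's real performance and will be counted at about the right rate.

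The sample size gives good precision. If, for illustration, 21 of 10,500 samples were reactive, specificity would be 99.80%, with a 95% interval of roughly 99.69% to 99.88%. Measuring each sample once is appropriate because it gives the error rate of a single test at the cutoff of 1.0. The sensitivity panel does not enter this calculation, and she can report the negative fraction and its interval as planned.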